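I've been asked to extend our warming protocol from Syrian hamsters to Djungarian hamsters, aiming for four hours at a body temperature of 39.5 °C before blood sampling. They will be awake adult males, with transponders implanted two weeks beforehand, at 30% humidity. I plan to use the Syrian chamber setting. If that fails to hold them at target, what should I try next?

Postoperative fever would be most people's concern, but two weeks should allow it to pass. What bothers me is that the number belongs to another animal. A rule learned on one kind of subject keeps predicting that kind, whatever I apply it to. Protein engineers find that a protease site which works in a tube can barely be cut inside cells, probably because a neighbouring folded domain obstructs it.

My hidden assumption is that both hamsters settle equally far above the air. If the Djungarians settle higher, I'll overheat them and read heat injury as a species difference. If lower, I'll miss the fever range. I don't know which applies, and a small nudge to the dial assumes that they are nearly alike.

Even two mouse strains can need chambers five degrees apart. C58/J holds 39.5 °C at 33.5 °C and exceeds 40 °C at the 38.5 °C used for C57BL/6J, despite resting cooler. So I won't wait for a failure. With veterinary agreement, I'll start two or three hamsters at least five degrees below the Syrian setting and read them every five minutes. I'll add 0.5–1 °C only after a plateau below target, turn down near 40 °C, and remove and cool any animal at 40.5 °C or in distress.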